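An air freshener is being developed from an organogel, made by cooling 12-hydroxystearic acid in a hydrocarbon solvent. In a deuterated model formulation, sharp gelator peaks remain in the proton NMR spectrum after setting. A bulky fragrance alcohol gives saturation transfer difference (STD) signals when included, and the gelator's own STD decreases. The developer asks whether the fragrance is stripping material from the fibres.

Those sharp gelator peaks reveal a dissolved pool, from which fibres can grow. Sites are therefore not fixed. Roughly, initial STD slope ∝ saturated molecules released per second/dissolved molecules. Stripping enlarges the denominator, while co-assembly can shrink the numerator by slowing release. Thus softer and stiffer gels can both show decreases.

Measure the denominator by quantitative proton NMR against a fragrance-free gel of equal loading. Then examine undried gel by carbon-13 cross-polarisation magic angle spinning. Broad fragrance peaks with less dissolved gelator favour co-assembly. Transfer from hydrogels is uncertain, so check stiffness rheologically.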